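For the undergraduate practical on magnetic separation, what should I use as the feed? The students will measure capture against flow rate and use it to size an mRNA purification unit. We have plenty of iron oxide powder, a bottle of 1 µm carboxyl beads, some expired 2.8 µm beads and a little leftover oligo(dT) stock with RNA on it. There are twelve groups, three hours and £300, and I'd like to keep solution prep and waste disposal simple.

Use the expired 2.8 µm beads in water with 0.05% Tween 20. Expiry matters little for magnetic behaviour, and they resemble real mRNA beads of that diameter closely enough for a sizing exercise. Iron oxide powder clumps and captures too differently. RNA-loaded beads add handling and can also clump in plain water, overstating capture compared with the single beads expected in SDS-containing lysis buffer.

1. Prepare one batch at about 0.05 mg/mL, adjusting to an absorbance near 0.5 at 600 nm, and check by microscope that the beads are single. Five 5 mL runs per group require 300 mL, so make 500 mL, using about 25 mg of beads.

2. Have students pass it through 1 to 2 mm bore tubing fixed against a neodymium magnet, trying 0.5, 1, 2, 5 and 10 mL/min. Pilot this yourself, adjusting the magnet gap until capture spans roughly 20 to 95%.

3. Calculate capture as one minus the ratio of outlet to inlet absorbance. Remix the feed before each run, since settling looks like capture, and flush with the magnet removed afterwards.

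4. Size the unit from the flow giving 90% capture, scaling by parallel channels and using a datasheet mRNA binding capacity.

If expired stock is short, recover and reuse it. The 1 µm carboxyl beads are the fallback, though they need slower flows. With borrowed pumps and colorimeters, £300 should cover magnets, tubing and syringes. Collect the beads magnetically at the end, leaving only dilute detergent for disposal under local rules.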